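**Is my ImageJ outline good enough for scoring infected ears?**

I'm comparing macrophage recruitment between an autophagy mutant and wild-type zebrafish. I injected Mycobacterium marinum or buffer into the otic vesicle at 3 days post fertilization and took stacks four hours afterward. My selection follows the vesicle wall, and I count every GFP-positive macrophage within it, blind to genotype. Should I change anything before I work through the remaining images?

Your outline is fine. The wall becomes a misleading boundary in larvae injected at four days, when macrophages enter less readily and cluster outside, so the surrounding tissue has to be counted as well. You injected at three days, and at that age an interior count after four hours can reveal a recruitment defect.

Carry on scoring blind with the same selection rule. For mutants and wild types separately, take the average count in infected ears, subtract the average in buffer-injected ears, and compare the resulting values.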